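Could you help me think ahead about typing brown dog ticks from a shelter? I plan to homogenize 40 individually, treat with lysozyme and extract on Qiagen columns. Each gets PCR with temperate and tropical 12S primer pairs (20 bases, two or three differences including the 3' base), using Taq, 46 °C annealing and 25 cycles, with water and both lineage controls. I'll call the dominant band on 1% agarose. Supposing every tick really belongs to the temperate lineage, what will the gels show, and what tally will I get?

Let's draw two lanes for each tick, one per primer pair. With temperate DNA, the temperate primers match perfectly, and because 12S is mitochondrial, each tick supplies many copies. Twenty-five cycles should ordinarily give a clear band.

Could the tropical primers amplify that DNA too? They differ at only two or three positions, and 46 °C sounds permissive. However, tick 12S is AT-rich, so 20-base primers melt at fairly low temperatures, and that annealing step is less lax than it looks. More importantly, one mismatch sits at the 3' end. Taq extends such ends poorly and has no proofreading activity to remove them. Some mispriming can still occur, and its products then copy normally, but that reaction starts well behind. As a rough estimate, we might expect a lag of five to ten cycles or more, depending on the mismatches.

How much leakage would change our call? The mismatched reaction would have to catch up with the matched one, and overtake it to give a false tropical result. A very concentrated extract could bring both near plateau and produce a tie, but stopping at 25 cycles limits that. Our temperate control run with tropical primers shows the leakage directly, provided its DNA concentration resembles the samples. A faint second band leaves the dominant one unchanged.

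We might also get a poor extract, or inhibition from an engorged tick. Homogenization and column cleanup should keep that uncommon, and it would weaken both reactions, giving a blank to repeat without switching the lineage.

So we expect a strong band of the predicted size in each temperate lane, with tropical lanes empty or faint. Water should be blank, and each lineage control should favour its own primers. The tally should be 40 temperate and zero tropical, with any occasional blank or tie rerun after re-extraction or dilution.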